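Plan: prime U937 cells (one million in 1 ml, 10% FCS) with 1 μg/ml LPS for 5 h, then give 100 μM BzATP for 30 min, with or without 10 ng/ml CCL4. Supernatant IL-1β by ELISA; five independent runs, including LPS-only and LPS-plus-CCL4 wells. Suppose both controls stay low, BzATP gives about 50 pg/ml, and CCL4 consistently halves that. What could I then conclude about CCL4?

I first ask whether BzATP simply ruptures cells, since sustained P2X7 activation can kill them and an ELISA may detect leaked precursor. But 100 μM for 30 minutes is a modest exposure, and the low controls argue against leakage caused by LPS, CCL4 or handling. For damage to explain the difference, CCL4 would have to halve BzATP-induced lysis, which would itself be inhibition of the response. A supernatant LDH measurement would distinguish those routes.

Next I consider what else comes with the reagents. Serum can bind or degrade some BzATP, but does so equally in both arms. Trace endotoxin in the CCL4 is negligible beside 1 μg/ml LPS. CCL4 itself, at roughly 1.3 nM, cannot sequester 100 μM agonist and has no evident reason to mask IL-1β in a sandwich assay. Both 50 and 25 pg/ml are measurable with an ordinary sensitive kit.

I would conclude that 10 ng/ml CCL4 inhibits BzATP-induced IL-1β release from LPS-primed U937 cells by about half. Its addition after priming points to an effect on triggering, processing or release, although the experiment does not identify the receptor or the step affected.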